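A reaction doesn't stop because you have finished preparing the sample. Leave mouse blood on ice for a couple of hours and much of its arginine can disappear while ornithine rises, probably through the enzyme arginase. You would report as physiology something that happened in the tube. Wherever a catalyst and its substrate wait together, expect less starting material and more product.

Now try this problem.

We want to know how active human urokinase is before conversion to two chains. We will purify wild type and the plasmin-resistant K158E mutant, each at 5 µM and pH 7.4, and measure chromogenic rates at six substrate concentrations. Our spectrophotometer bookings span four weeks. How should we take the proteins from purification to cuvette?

Ask who shares the tube during those weeks. Any trace of active urokinase is our arginase, and the precursor is our arginine. But there is a twist, because this product is itself more enzyme. Converting just a percent or two would overwhelm an intrinsic activity of a few tenths of a percent.

You might think the mutant escapes. It turns out that K158E is also cut after residue 158, apparently by urokinase itself. After a month at 4 °C, expect roughly ten times the starting activity for wild type and, on thinner evidence, three times for the mutant.

With blood, you spin promptly and freeze the plasma. Here, use a reversible inhibitor. Put both proteins in 10 mM benzamidine directly after purification and dialysis. At each booking, remove it from one aliquot by size exclusion and assay at once. Plot activity against age, starting with fresh protein, and make a new batch if it climbs.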